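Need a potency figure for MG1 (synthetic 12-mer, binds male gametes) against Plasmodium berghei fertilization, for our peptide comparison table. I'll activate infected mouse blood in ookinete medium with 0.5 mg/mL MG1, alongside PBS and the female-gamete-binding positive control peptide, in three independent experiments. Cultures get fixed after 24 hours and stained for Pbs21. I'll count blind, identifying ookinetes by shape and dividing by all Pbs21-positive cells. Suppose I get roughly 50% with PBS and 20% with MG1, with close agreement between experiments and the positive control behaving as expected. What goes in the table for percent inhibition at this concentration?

If this figure turned out wrong despite good controls, where would I look? The step I can't see is what happens between fertilization and fixation. MG1 stays in the culture for 24 hours, and a zygote that it arrested while still round would be scored like an unfertilized female. Neither PBS nor a different peptide would expose that.

To explain the whole drop, MG1 would have to stop about 60% of zygotes from developing. For a 12-mer, 0.5 mg/mL is roughly 0.35 mM, which is substantial, but any accompanying trifluoroacetate would be around a millimolar or less, a small load for buffered medium. Nothing given suggests that MG1 is membrane-lytic, while its binding to male gametes offers a direct route to fewer fertilizations. Later toxicity is therefore possible but much less likely. An excess of stunted or retort forms would make me reconsider, and adding MG1 about an hour after activation would test it if the mechanism became important.

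I also wonder about the denominator. Pbs21 appears on activated females whether or not they are fertilized, as well as on zygotes and ookinetes. Females that miss fertilization therefore stay in the count, which is what I need. Selective loss of round cells would understate inhibition, but I see no particular reason for a male-binding peptide to cause that, and similar Pbs21-positive totals per volume would be reassuring.

Neither concern changes the calculation, which is relative to the PBS control: 100 × (1 − 20/50) = 60%. I would enter about 60% inhibition at 0.5 mg/mL, with a footnote that fertilization was measured as ookinete conversion at 24 hours (20% versus 50% with PBS, three independent experiments). I would calculate inhibition against each experiment's own control and report the mean and spread, labelled as a single-concentration result.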